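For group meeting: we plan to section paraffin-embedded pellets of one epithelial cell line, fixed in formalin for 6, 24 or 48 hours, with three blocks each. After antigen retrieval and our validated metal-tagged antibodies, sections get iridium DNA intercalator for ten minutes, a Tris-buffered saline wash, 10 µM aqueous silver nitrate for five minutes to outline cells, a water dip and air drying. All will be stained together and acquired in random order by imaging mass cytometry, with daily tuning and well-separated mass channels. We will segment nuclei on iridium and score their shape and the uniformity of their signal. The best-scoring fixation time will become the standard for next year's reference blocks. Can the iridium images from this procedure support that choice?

The choice requires that differences in the iridium images reflect how well fixation preserved the nuclei. If they do, one fixation time should give regular, evenly stained nuclei across its three blocks. The question is whether another step could produce the same pattern.

Staining together, daily tuning and random acquisition order deal with batch effects and drift. Fixation may alter the response to antigen retrieval, but that is part of the performance being selected. Pixels of about 1 µm limit fine detail, yet resolve the gross shape of nuclei roughly ten pixels wide. Silver at masses 107 and 109, along with its oxides and argides, lies far from iridium at 191 and 193.

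Mass separation, however, does not exclude chemical interference on the slide. Silver is applied after the intercalator, with no intervening fixation. Silver ions bind DNA bases strongly and alter the helix, so they could displace or redistribute the iridium complex.

The concentration seems low, but a 100 µL drop would contain 1 nmol of silver. A section holding the equivalent of 40,000 cells at 10 pg of DNA each contains about 1 nmol of nucleotides, so the amounts are comparable. Protein and chloride carried over from the saline wash will capture some silver, perhaps most, but that protection is uncontrolled and may be patchy. Antibody validation says nothing about iridium retention.

Uniform loss might leave the ranking intact. However, cross-linking changes chromatin accessibility, so any loss could vary with fixation time. Because both the nuclear boundary and the uniformity score come from iridium, the winning blocks could simply be those least affected by silver, and all three replicates would agree. This is an unmeasured risk, but with every section exposed, the images cannot distinguish it from better preservation.

The procedure as written therefore cannot securely support the choice. Since nuclear scoring needs no cell outlines, the silver step should be omitted from the scored sections, and the fixation time chosen from those iridium images.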